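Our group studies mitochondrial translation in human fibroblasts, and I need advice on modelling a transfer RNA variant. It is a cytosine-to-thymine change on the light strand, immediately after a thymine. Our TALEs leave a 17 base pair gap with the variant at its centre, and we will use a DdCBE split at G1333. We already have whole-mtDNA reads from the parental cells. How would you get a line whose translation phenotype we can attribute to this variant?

Start with which TALE carries which half. Because your cytosine is on the light strand, attach G1333-C to the TALE recognizing the heavy strand, and G1333-N to the one recognizing the light strand. Placing the C-terminal half on the edited strand seems natural, but orientation biases strand choice, probably through how the reassembled enzyme faces the helix. That placement could make your variant look hard to install.

This guidance comes from mouse cells and mostly heavy-strand targets, so verify it in your fibroblasts. Transfect both orientations, sort the cells and sequence after a week.

For the better pair, average the cytosine-to-thymine frequency over non-target positions throughout the mtDNA, and divide by the same average in untreated cells. Strong expression can push this ratio to several times background or more, which would cloud your phenotype. If it does, put a hammerhead ribozyme between the stop codon and polyadenylation signal, connect the monomers through T2A, or combine the two. Aim for a ratio near one, and confirm that the variant remains abundant enough to study.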